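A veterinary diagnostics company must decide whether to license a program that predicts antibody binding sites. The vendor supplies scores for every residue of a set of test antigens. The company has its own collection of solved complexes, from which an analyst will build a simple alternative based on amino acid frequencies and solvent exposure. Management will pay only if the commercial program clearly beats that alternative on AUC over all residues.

1. How should the analyst build a fair competitor?

Take each amino acid's log frequency ratio between epitopes and all remaining residues, core included. Sum these over a wide neighbourhood, around 22 Å, with weights declining by distance, and then add tuned exposure.

2. How could a surface-only reference distort the purchase?

It sacrifices the surface-versus-core signal that this AUC rewards, and exposure recovers that incompletely. The weakened competitor would flatter the vendor.

3. What would justify paying?

The program should clearly outperform the unfiltered competitor on identical antigens, paired by family and unrelated to either training set.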